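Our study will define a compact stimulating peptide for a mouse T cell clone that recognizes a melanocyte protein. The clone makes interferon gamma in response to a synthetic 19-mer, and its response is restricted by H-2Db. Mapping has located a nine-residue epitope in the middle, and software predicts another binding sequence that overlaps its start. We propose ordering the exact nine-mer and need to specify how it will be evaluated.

H-2Db is a class I molecule, whose closed groove holds the peptide's ends. Native residues out to four positions before the core are worth keeping for class II epitopes, where they extend from an open groove and can add severalfold to potency. That concern does not apply here, so we will use the exact nine-mer.

We will titrate it beside the 19-mer in independent experiments, fit response = baseline + (maximum − baseline) × dose / (EC50 + dose), and report both EC50 and maximum. We will adopt the nine-mer if it matches or outperforms the parent.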